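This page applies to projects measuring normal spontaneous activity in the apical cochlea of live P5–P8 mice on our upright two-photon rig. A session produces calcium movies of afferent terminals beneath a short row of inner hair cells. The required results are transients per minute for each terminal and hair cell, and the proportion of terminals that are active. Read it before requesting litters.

1. Request Snap25-GCaMP6s pups, because labelling matters most. Neonatal AAV9-syn-jGCaMP8f can cost roughly nine in ten detections, probably through dim expression, although that cause is unconfirmed. Normalisation cannot retrieve them.
2. Keep the duct membranes whole when opening the bone, since tears amplify supporting-cell waves.
3. Image pillar and modiolar sides, whose activity differs, for at least five minutes.
4. Substitute breath-blurred frames to keep timing, correct drift and interpolate traces across gaps.
5. Segment the mean image by top-hat filtering and Voronoi-Otsu labelling. Match terminals to hair cells by proximity, then correlation, to allow pooling.
6. Calculate (F − F0)/F0, where F0 is baseline. To reject noise, require peaks above twice the trace's standard deviation and over 200 ms wide at half maximum.
7. Divide counts by duration. Within each hair cell, merge peaks within one second to avoid double counting. Report the active share of visible terminals and the duration.
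8. If pooled rates fall far below one or two per minute, plot rate against brightness and noise, because faint terminals can mimic silent ones.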